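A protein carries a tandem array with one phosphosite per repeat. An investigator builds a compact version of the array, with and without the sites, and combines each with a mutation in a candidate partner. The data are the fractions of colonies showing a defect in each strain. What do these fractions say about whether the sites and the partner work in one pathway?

Each fraction depends on three things: site genotype, partner genotype and repeat number. Fix the repeat number, assume negligible background, and call the single-mutant frequencies a and b. If the lesions act independently, a colony escapes both with probability (1 − a)(1 − b), so the double shows a + b − ab. If both disable one pathway, it shows about max(a, b).

Neither argument carries over from one length to another. Extra repeats may buffer a defect that appears only when both lesions are present. The compact control can then look normal, and a can be the same at both lengths, while the double shifts from epistasis to strong synergy. Only measuring the double at native length reveals this.

Therefore, substitute every repeat of a native-length array at the endogenous locus and measure all eight combinations of length, site and partner. Apply the formulas within each length, reporting uncertainty across biological replicates, because the predictions lie close together at low frequencies. Let native length decide the assignment. The evidence for such reversals comes from one protein pair, so their frequency is unknown.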